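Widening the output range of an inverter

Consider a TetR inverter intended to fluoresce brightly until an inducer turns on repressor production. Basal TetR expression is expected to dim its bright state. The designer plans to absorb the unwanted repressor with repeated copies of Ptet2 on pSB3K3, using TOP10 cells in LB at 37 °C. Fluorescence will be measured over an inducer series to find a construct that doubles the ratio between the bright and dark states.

An inverter's dose-response reflects how much TetR is available to bind its output promoter at each inducer concentration. Decoy sites capture some of the basal repressor and so restore the bright state. Too many also capture the repressor needed to switch the output off.

Repeating the promoter is convenient, but it gives a weaker decoy than the same number of bare operators. Use bare operators, and choose their number from their own curves, because no fixed conversion between designs can be assumed.

1. Design the whole array afresh. Place varied 10–30 bp spacers between operators, exclude sigma factor binding elements and finish with a terminator. Simply inactivating the existing promoters may not strengthen the decoy.

2. Vary the length, which has a large effect. At about ten plasmids per cell, begin within 10–80 operators, for example with 12, 24, 48 and 72. Sites per cell are repeats × operators per repeat × plasmid copy number. Tens of operators per plasmid can roughly triple fold induction in a leaky inverter, whereas a few hundred can flatten the curve.

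3. Measure every construct across the inducer series. Use cells carrying the empty backbone as the zero-decoy reference, since the plasmid alone can change growth and output.

4. Fit f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), where I is inducer concentration, αk is residual output, k is amplitude, K is the midpoint and n is steepness. The fitted bright-to-dark ratio is (1 + α)/α. Examine K too, as a strong decoy can reduce sensitivity tenfold or more, but do not report it for an almost flat curve.

5. Verify array size by restriction digest after passaging, because repeats are occasionally lost. Measure variation between single cells as well, since TetR decoys generally increase it.

Retain the shortest array that doubles the control's ratio and still switches off within the usable inducer range.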